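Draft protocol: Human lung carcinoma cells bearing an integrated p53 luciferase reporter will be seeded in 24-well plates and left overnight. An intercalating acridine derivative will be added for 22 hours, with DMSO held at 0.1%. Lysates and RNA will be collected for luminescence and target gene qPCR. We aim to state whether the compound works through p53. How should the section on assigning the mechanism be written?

Comments: Both measurements lie downstream of the event you want to claim. When other events lead to the same place, a second measurement there excludes few of them. Fly researchers meet this when two ways of disabling a gene each immobilize adults, possibly through different artifacts, while true null mutants walk normally.

Your alternative route is chromatin damage. Intercalators that unsettle nucleosomes, as doxorubicin does, can turn on an integrated reporter without p53. At least one turns on endogenous targets as well, probably because their promoters are primed to fire. Two positive assays could thus exaggerate p53's role, and would not establish its activation. Experience elsewhere is mixed, so write the section as a check.

1. Run both assays in parental cells and pooled p53-knockout clones, confirming protein loss in treated samples.
2. Include etoposide for DNA damage without histone eviction, expecting reporter induction only in the parent. Include CBL0137, expecting it in both.
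3. Use closely spaced doses, normalize to cell number, and report fold and absolute increases.
4. Claim dependence if knockout abolishes induction. If it persists, look for histone loss from chromatin.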